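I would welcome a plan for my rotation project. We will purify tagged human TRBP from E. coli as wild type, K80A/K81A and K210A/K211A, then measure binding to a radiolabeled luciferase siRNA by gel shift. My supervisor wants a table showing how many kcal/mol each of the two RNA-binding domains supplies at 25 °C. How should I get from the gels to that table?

Book a gel filtration column, because complex size determines what can go in the table. Both mutations replace TRBP's two binding steps with one, at an apparent Kd some 50 to 100 times that of the first wild-type step. The lone band is tempting to treat as 1:1, but it contains extra protein copies and gains more as concentration rises. A simple Kd ratio would therefore compare different reactions.

1. Titrate each protein up to 1,300 nM against 0.5 nM labeled siRNA. Fit the wild-type steps separately from each other.

2. Put all three proteins on one native gel at the top concentration. Their masses are nearly identical, but expect the mutant complexes to lag. Even the wild-type complex appears to carry two proteins there.

3. Mix each protein at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl, and run the mixtures on Superdex 200. This is the decisive measurement. Wild type holds its position between the upper two concentrations, while a growing complex elutes earlier each time. The column uses much more RNA than the gel, so it may favor somewhat different species.

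4. Inject siRNA alone and each protein alone. What joins the extra copies is unresolved, and the protein-only runs test whether your preparations need RNA to assemble.

5. If a mutant is too large without RNA, try repurifying it or choosing another substitution first. To measure a domain's own binding, start with the isolated domain and verify that it is monomeric.

6. For steps with matching stoichiometry, calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.592 kcal/mol at 25 °C.

Give your supervisor columns for apparent Kd and size at each concentration, and leave the energy cell empty for any mutant whose complex is larger or growing.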